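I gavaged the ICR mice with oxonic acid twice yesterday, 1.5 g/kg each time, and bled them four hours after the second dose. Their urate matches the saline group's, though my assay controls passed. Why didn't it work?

Most likely it's the regimen. In ICR mice on standard chow, one to three days of oral oxonate alone can leave urate near saline levels at four hours, even at your dose. Uricase inhibition appears incomplete, and you may also have missed a brief peak at one to two hours. Your dose was already five to six times the usual 250 to 300 mg/kg, so I wouldn't raise it.

One fix is to supply more substrate. Add 1.5 g/kg inosine to each of your current doses and expect roughly 120 µM, only the bottom of the normal human range. Hypoxanthine at about 300 mg/kg by gavage is an alternative. Oral potassium oxonate alone at 250 mg/kg daily for seven days can also work, at least in Kunming males, but check for kidney injury. Responses to oxonate alone vary between labs, so pilot your choice.

These are also worth checking:

- The compound or suspension may have been wrong. The standard reagent is potassium oxonate, and the free acid is less stable, so check the bottle. At your dose it makes a thick slurry that can settle or stay in the syringe. Prepare it fresh in 0.5% carboxymethylcellulose (150 mg/mL for your dose, 30 mg/mL for 300 mg/kg), stir between animals and give 10 mL/kg.

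- Sampling may have raised the controls and hidden the difference. Mouse urate climbs with CO2, prolonged anesthesia and blood left standing, none of which assay controls detect. Use tail or saphenous blood, chill it and separate the plasma within 15 minutes.

Carefully collected controls often read around 20 to 60 µM, depending on the assay. If both groups are well above 100 µM, suspect collection or assay background, and check a uricase-treated sample and a urate spike.

Next, run four mice each on vehicle, oxonate, inosine and the combination. Take about 20 µL of blood before dosing and at one, two and four hours after the second dose, staggering the animals to keep the intervals exact. An early rise that disappears confirms a timing problem, while a rise only with the combination means this schedule needs the purine load.

If no group responds, try a fresh lot of oxonate at 250 to 300 mg/kg intraperitoneally. For elevation lasting all day, consider about 2% oxonate with 3% uric acid in the diet, monitoring weight and kidney function.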